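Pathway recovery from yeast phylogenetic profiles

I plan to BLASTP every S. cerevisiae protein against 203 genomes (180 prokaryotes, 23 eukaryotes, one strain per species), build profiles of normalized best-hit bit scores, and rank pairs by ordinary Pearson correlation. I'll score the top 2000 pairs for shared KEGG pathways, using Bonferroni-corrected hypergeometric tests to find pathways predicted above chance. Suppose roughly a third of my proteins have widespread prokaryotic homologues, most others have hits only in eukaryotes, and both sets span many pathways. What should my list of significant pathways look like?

The step I'd look at hardest is what Pearson correlation does with your genome panel. Every eukaryote-only protein has 180 near-zero entries and up to 23 positive ones, so any two broadly conserved ones can correlate at roughly 0.9 or more whatever their functions. Proteins confined to yeast and its closest relatives can approach 1. Normalising each protein's scores won't help, because Pearson ignores scale.

This effect is large. Roughly 3,500 such proteins give six million pairs, and only about 0.03% of them need near-perfect correlations to fill your 2000 places. Real partners with prokaryotic homologues have more informative but noisier profiles, so most will be outranked. Bonferroni correction won't repair this, since shared ancestry is systematic and pairs sharing a protein aren't independent.

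I'd expect a short, skewed list, possibly almost empty. Any hits will probably favour eukaryote-specific systems, such as splicing or cell cycle control, largely because their members share a taxonomic range. Amino acid and cofactor biosynthesis, where profiling ought to work well, will be underrepresented. Before ranking, remove very narrow and very common profiles, analyse proteins with prokaryotic homologues separately, and score the rest across eukaryotes with a tree-aware measure. Then test enrichment against pairs matched for taxonomic breadth.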